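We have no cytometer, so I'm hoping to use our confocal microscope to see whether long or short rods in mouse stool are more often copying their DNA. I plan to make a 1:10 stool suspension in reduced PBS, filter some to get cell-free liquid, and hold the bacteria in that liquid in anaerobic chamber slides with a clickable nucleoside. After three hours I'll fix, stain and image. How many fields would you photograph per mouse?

Settle the liquid before counting fields. Mouse fecal bacteria take up essentially no EdU in tenfold-diluted fecal supernatant, probably because they cannot replicate there. That happens before detection, so a microscope faces the same problem as a cytometer, and more images won't help.

Combine your filtrate with an equal volume of reduced brain heart infusion containing hemin. Expect labeling close to that in broth alone, but verify it with a pure-broth well, since the ratio comes from one laboratory's healthy mice. Add washed cells and 20 µM EdU, and keep them anaerobic for three hours at 37°C. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green.

For each shape, divide labeled cells by DNA-stained cells and subtract the value from a clicked no-EdU well. Then divide the number of positives you need by the positives per pilot field to get your field count.

Your images will show which shapes can replicate and label in this mixture. They won't establish which were dividing in the mouse.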